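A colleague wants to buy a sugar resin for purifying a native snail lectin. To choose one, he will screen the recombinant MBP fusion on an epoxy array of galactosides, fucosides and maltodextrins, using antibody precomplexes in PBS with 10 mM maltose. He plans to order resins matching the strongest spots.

He risks buying a resin that binds only his tag. In this assay, maltose leaves some MBP signal on maltotriose and longer maltodextrins, and the native lectin has no MBP. He should substitute 10 mM maltotriose during binding and keep competitor in the washes, which clears those signals. Alongside, he should run MBP alone at matching molarity and detection, with and without maltotriose, and disregard any spots that survive blocking. He should then pick his resin from glycans positive in all replicates and blank with the blocked tag.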